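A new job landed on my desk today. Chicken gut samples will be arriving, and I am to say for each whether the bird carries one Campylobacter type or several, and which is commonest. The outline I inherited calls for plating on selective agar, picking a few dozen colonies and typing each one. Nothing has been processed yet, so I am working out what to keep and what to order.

What would identical picks tell me? The 95% bound, 1 − 0.05^(1/n), would apply only to colonies I could pick. An equally abundant type might be growing on that very plate, and my picked type might not be the commonest. Skipping enrichment or picking harder would not protect me.

So the decision that matters comes on arrival. I must mix each sample and freeze a portion before plating. Once I have any isolates I need, I will collect the entire growth, confluent parts too.

I need bead-beating supplies for the frozen material, a high-fidelity polymerase and primers for the porA short variable region. I will dilute both DNA extracts tenfold to start, amplify in triplicate and sequence deeply. Then I will call exact variants, remove artefacts and compare at equal depth. Direct reads will estimate which type leads, and the harvested growth will show which are culturable.

The evidence behind this is narrow, so I will compare my picks with both profiles. I will also run blanks and a known mixture, because reads have their own biases.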